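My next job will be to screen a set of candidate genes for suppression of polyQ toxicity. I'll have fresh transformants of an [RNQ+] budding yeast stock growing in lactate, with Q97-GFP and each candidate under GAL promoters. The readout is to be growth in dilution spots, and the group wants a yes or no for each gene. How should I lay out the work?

I should preinduce every culture overnight in 2% galactose, with empty vector and Hsp104 treated exactly like the candidates. Going straight from lactate to the plate looks quicker, but then even Hsp104 manages only scattered colonies, and I'd be tempted to write "no" beside working genes. With the preculture, suppressors produce uniform growth and inactive candidates remain inhibited, which is the distinction the group needs.

I'll hold it to one night, since days in galactose increase soluble Rnq1 even in wild-type cells. The next day I'll bring the cultures to the same density and put tenfold dilutions on galactose and glucose. A provisional "yes" means outgrowing the preinduced vector.

If I plate anything directly as well, I must resist calling the odd colonies escapers. Only some genes produce them, so I'll tally them against the directly plated vector and follow up any clear excess.

For the final list, I'll retransform each provisional hit and mark it "yes" when it rescues again with Q97 still expressed.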